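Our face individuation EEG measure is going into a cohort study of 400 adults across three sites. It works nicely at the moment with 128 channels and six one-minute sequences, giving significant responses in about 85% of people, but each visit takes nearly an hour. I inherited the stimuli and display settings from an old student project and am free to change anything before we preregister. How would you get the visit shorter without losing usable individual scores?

I'd move to 32 channels, optimise the stimuli, and only then consider dropping sequences. You record for just six minutes, so most of that hour is presumably preparation and cleanup.

- Cut the montage first. Keep P7/8, P9/10, PO7/8, PO9/10 if available, O1/2 and Oz, plus frontal and central sites for referencing and blinks. Standard 32-channel caps often miss the low occipitotemporal sites where this response peaks. Test the montage on your existing data, re-referencing with only the retained channels.

- Measure the inherited faces in degrees, excluding background. Small faces weaken individuation responses, and enlarging them costs no time. Detection levels off near 6.7 degrees of face height, so if yours are smaller, pilot about 7 degrees against the current size.

- Otherwise, use established settings: 6 Hz, an identity change every fifth image, natural colour faces, size variation of about 80 to 120%, and a fixation task. The best fixation position varies between people, but just below the nasion is a reasonable compromise.

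- Rescore the first three, four and five sequences against all six. Going to four saves only about three minutes and raises noise by roughly 22%, so with 85% detection I'd keep six unless better stimuli make up the difference.

- Move questionnaires online, get head sizes beforehand, and keep spare caps ready.

Then pilot the short protocol twice in 20 to 30 people spanning your cohort's ages, aiming for a visit of 25 to 30 minutes. Judge it on test-retest reliability of the summed, baseline-subtracted amplitude, ideally an ICC near 0.8. If it falls short, add sequences before electrodes. Saline nets are a good alternative if you need dense coverage, while 8 to 16 channels may suffice if this is your only EEG measure.

Preregister the electrodes, reference, harmonics and exclusion rules, and match visual angle, fixation position, luminance and viewing distance across sites, checking timing with a photodiode. Include a quick acuity test too. Keep clean but nonsignificant recordings as usable scores, because excluding them removes the low end of the trait you are measuring. Before labelling any individual a poor discriminator, though, retest them at other fixation positions.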